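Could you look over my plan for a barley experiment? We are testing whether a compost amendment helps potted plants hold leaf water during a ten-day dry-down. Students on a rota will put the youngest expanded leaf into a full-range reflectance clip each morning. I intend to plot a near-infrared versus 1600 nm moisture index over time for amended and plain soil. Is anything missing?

Decide which leaf face gets measured before the rota starts. In wheat flag leaves, the underside is brighter in the near-infrared and darker around 1600 nm, so it scores wetter, although the strong water bands favour the top. The cause is probably structure or composition. If barley behaves similarly, a change of student could resemble overnight recovery. Its directions need checking, so do the following.

1. Record separately labelled top and underside spectra from the same leaves, in both soils, on moist and dry days.
2. Graph underside minus top across wavelengths to see which bands shift.
3. Calculate (R860 − R1600)/(R860 + R1600) from the reflectances. Test face and its interactions with soil and day, keeping scans paired within leaves and pots. Drying may change the gap, which would defeat a fixed correction.
4. Draw your curves from one face only, or use equivalent water thickness fitted with the PROSPECT model after confirming that both faces give matching values.
5. Harvest some spare plants' leaves and verify your chosen measure against (fresh mass − dry mass)/area.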